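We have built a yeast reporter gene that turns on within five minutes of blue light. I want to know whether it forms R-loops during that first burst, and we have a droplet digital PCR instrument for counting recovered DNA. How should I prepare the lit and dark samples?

Most people would start with S9.6 DRIP, but it can miss newly induced hybrids despite a working positive control, probably because they decay during extraction. Droplets cannot count what was lost.

Use R-ChIP instead. Express FLAG-tagged RNase H1 and fix cultures with 1% formaldehyde for 10 minutes before pelleting, keeping lit samples illuminated. Quench, lyse, sonicate, immunoprecipitate FLAG, reverse crosslinks and count copies relative to input. Require enrichment over dark, intergenic and illuminated empty-vector controls. This readout is indirect and unproven for your reporter, so run DRIP alongside it.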